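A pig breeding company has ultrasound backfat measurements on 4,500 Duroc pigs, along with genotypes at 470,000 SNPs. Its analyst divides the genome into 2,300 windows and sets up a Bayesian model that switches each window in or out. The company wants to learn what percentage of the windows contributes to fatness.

**Why not estimate that percentage from all the markers?**

With roughly a hundred SNPs per pig, a common-variance model may switch on almost everything, probably by fitting noise, even when chains agree.

**Would giving each window its own variance help?**

No. A tiny variance mimics exclusion, so the estimate barely leaves its initial value.

**What should the analyst do?**

Estimate the percentage using one shared variance and about 50,000 evenly spread SNPs, then hold it fixed when fitting every marker. Recovery is unproven for real traits, so test it on simulated ones using these genotypes.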